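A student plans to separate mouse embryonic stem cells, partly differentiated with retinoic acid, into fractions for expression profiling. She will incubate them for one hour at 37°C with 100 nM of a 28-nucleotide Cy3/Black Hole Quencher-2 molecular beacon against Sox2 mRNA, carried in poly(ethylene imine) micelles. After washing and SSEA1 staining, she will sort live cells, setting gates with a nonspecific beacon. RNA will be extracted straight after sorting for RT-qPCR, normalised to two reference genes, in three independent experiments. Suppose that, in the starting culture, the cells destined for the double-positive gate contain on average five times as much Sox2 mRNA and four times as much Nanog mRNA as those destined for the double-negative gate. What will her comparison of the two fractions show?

I need to work out whether the labelling changes the RNA she is about to measure. The beacon is an antisense oligonucleotide, so it could hinder Sox2 translation or, with a DNA backbone, recruit RNase H. That would matter most in the positive fraction if those cells take up more probe. To halve the fivefold difference, it would have to destroy half their Sox2 mRNA while sparing that in the negative cells. Equal proportional losses would cancel.

That seems unlikely here. Exposure lasts only an hour, much of the delivered probe stays in endosomes or bound to carrier, and transcription continues to replace the message. Even purpose-built antisense reagents generally need several hours for strong knockdown. An effect on Nanog is further removed, because existing Sox2 protein would have to decline first, followed by Nanog transcription and then its mRNA pool. Extracting straight after sorting leaves little time for that sequence, or for a carrier-induced stress response to reshape the comparison.

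I also wonder whether beacon carried into the RNA preparation could obstruct reverse transcription or PCR. Washing and denaturing extraction should remove or dissociate much of it, and what remains would have to block a large share of templates, preferentially in one fraction. An amplicon away from the beacon site makes this a small concern. Imperfect gating needs no further correction, since the stated differences already describe the cells that end up in those gates.

I expect her to find about five times as much Sox2 mRNA and four times as much Nanog mRNA in the double-positive fraction as in the double-negative fraction. With stable reference genes and efficient amplification, that corresponds to normalised Ct values about 2.3 and 2 cycles lower, respectively.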